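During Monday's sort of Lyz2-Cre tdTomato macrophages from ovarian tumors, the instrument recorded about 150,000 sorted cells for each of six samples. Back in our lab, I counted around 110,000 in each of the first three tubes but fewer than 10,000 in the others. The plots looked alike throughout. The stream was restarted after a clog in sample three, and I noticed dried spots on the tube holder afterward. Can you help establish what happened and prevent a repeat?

Most likely, the side stream shifted after the restart and the drops hit the holder or tube rims. The counter records sort decisions rather than cells arriving, and the plots are generated before the drops form, so both can look normal while collection fails. Your first three recoveries were a reasonable 73%, compared with under 7% afterward, and the spots fit misdirected or fanning drops from a partly blocked nozzle.

The other main possibility is an incorrect drop delay after the breakoff moved, which sends mostly empty drops into the tube. Both faults can occur together, and the clog itself could have left the spots. Collected volume is the quickest distinction: with a 100 µm nozzle, 150,000 drops add roughly half a milliliter. Little added volume in tubes four to six suggests a miss, whereas normal volume with few cells suggests the delay. Ask the facility for the log, any stream images and what was recalibrated. Also check whether the clog came near the end of sample three, which would explain its good recovery.

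After any future clog, have the operator clean or replace the nozzle, let the stream stabilize, repeat the drop delay calibration and confirm that the deflection plates are clean and dry. Test the aim into tubes in the actual holder. Then sort about 1,000 beads or spare cells and check recovery before resuming. To reduce clogs, filter through 35 to 40 µm mesh just before loading, include DNase during digestion, and run at 5 to 10 million cells per mL. Use a 100 µm nozzle, or 130 µm if clogging persists. Collect into serum-coated polypropylene tubes containing medium, and mark the starting level so you can see it rise.

If you still have the poor samples, check tdTomato purity before using them, since a wrong delay can also collect the wrong cells. Next time, count at the facility while leftover suspension is still available to sort.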